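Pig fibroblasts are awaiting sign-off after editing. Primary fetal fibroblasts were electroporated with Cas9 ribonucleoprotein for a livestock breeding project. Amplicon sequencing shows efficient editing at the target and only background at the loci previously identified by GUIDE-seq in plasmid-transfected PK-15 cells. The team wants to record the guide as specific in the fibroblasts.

Widen the panel before signing off. Tag capture misses some breaks, and susceptibility can shift between systems, so fibroblasts may be edited elsewhere despite clean PK-15 hits. Search the pig genome, allowing three mismatches or fewer in the 19 PAM-proximal bases. Deep-sequence all predicted and experimental candidates in fibroblasts edited by the production protocol, against matched controls, and repeat weak positives in independent isolates. How often sites are missed is unknown, so check each guide. Meanwhile, record only that the tested loci were negative, and give the detection limit.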